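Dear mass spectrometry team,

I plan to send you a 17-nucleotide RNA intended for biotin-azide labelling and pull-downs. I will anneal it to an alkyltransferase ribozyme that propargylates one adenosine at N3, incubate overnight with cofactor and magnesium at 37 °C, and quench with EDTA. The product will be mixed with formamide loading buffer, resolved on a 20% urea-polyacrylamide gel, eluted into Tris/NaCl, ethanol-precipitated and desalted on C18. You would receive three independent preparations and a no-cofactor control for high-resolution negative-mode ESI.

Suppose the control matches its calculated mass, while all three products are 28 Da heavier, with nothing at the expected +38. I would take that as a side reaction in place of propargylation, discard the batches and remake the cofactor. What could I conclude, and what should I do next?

A propargyl group adds C₃H₂, or 38 Da, but checking for that shift assumes that the modified base survives incubation and purification. Gel purification is dependable for ordinary RNA because its bases are neutral and resist hydrolysis. Alkylating adenosine at N3 gives a positively charged base whose C2 position is readily attacked by water, particularly in the warm, mildly alkaline conditions of a denaturing gel.

That attack opens the six-membered ring, adding 18 Da and leaving the former C2 as a formyl group. Subsequent deformylation removes 28 Da. The net shift is therefore 38 plus 18 minus 28, which is exactly the 28 Da in question. The propargyl group stays on its nitrogen throughout, so this product would retain an alkyne for biotin labelling.

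Formylation by the loading buffer could also add 28 Da, but the control meets the same formamide and is unchanged. Two methylations or one ethylation from a faulty cofactor would fit the mass, yet would require an impurity to displace propargyl transfer completely. Depurination would lower the mass, and sodium or potassium adducts would add 22 or 38 Da. Agreement among three preparations cannot separate these explanations, since all share the same chemistry and handling. Accurate mass also has limits, because the ring-opened product and an ethylated RNA both differ from the control by C₂H₄. A test for the alkyne would distinguish them directly.

The most likely reading is successful propargylation followed by ring opening and formyl loss, so discarding the batches risks wasting usable RNA, and fresh cofactor would probably give the same result. This is a fairly confident interpretation, though intact mass alone cannot prove it. Keep the batches, and subject one aliquot and the no-cofactor control to copper-catalysed labelling with biotin-azide, then measure their masses again. A gain equal to the mass of the azide in the product alone would confirm the alkyne and support proceeding to the pull-downs with the existing material.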